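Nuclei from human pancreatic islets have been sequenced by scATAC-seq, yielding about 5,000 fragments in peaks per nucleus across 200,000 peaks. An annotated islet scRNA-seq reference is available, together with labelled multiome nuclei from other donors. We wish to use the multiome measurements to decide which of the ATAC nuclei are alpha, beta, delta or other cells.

Model a peak's count as Poisson with mean λ, here averaging 5,000/200,000 = 0.025. Its relative noise, 1/√λ, is about six. Summing m independent counts that track the same identity reduces this to 1/√(mλ).

This motivates summing fragments over each gene plus 2 kb upstream, identically in multiome and query, although pairing permits raw peaks. Regress the multiome's RNA-derived type scores on these normalized gene activities, apply the fit to the query and choose each nucleus's maximum.

The argument cannot guarantee that reduced noise outweighs lost enhancers, so compare both inputs on held-out donors.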